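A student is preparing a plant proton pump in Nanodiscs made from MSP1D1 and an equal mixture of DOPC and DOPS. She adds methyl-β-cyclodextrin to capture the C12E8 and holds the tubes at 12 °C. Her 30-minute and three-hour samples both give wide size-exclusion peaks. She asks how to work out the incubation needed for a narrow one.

The telling detail is cyclodextrin paired with 12 °C. Peak width reflects the spread of particle sizes, which develops as detergent leaves. Cyclodextrin removes it rapidly, so lipids presumably must redistribute rapidly too. Being above their phase transition does not ensure that speed, and extra time afterwards need not restore uniformity. It follows that she should raise the temperature: prewarm a fresh mixture for 5 minutes at 30 °C, add cyclodextrin, and chill 10–15 minutes later. This explanation is inferred from empty discs, so she should verify both peak sharpness and pump activity.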